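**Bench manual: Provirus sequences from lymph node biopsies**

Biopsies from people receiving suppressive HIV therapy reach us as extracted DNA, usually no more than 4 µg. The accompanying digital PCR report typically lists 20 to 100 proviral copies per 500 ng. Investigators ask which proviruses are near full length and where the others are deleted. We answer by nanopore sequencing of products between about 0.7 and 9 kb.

These reads descend from a few dozen unequal templates copied in a shared tube. It seems inevitable that the shortest would take over, but that forecast multiplies assumed efficiencies across 40 cycles. With regular purification and fresh reagents, full-length products normally survive, so do not begin by fractionating a biopsy.

1. Prepare about six 50 µl LongAmp Taq reactions, each with 500 ng and outer primers. Cycle six times and clean with 1.0× beads. This builds up rare targets before tagging.

2. Add unique molecular identifiers (UMIs) and universal tails through two nested-primer cycles, so reads can be traced to tagged molecules. Follow with 0.9× beads in buffer favoring lengths above 1.5–2 kb.

3. Amplify the entire eluate with universal primers for only ten cycles. Extend at 65°C for ten minutes so long copies finish.

4. **Clean with 1.0× beads, elute in 30 µl, and restart with 10 µl in fresh mix until you have completed four rounds.** Never combine rounds to save time, because this schedule is what delivers library quantities across the size range. It probably works by discarding primer artifacts and restoring reagents.

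5. Verify a wide spread of bands. Staining measures mass, so determine ligation input from fmol ≈ 1,515 × ng / average bp.

6. Sequence with filters that keep 0.7 kb products. Discard chimeric UMI pairings and collect about 15 reads per valid pair for an accurate consensus.

7. Merge consensuses of comparable length above 99.5% identity, because step 1 lets one provirus receive several tags. Count a sequence again only when another reaction contains it.

8. Check deduplicated sizes against a small limiting-dilution series, since validation of this schedule is still thin. Fractionate only if long proviruses prove absent from the bulk reactions.

Tell investigators that recovery is a little over a tenth, that primer mismatches cause omissions, and that near-identical proviruses are indistinguishable. Proportions remain uncertain because deduplication conceals read imbalance and limiting dilution also misses long templates.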